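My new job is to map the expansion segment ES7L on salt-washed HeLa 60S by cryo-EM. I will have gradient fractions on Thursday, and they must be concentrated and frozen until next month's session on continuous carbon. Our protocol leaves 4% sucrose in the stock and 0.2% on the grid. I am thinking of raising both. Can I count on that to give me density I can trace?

No, I can't count on it. More sucrose improves peripheral order in these subunits, but the evidence is limited, and I should expect ES7L to stay weaker than the core anyway.

Our protocol would do if I only wanted the core. At those levels, though, frozen subunits can clump and their outer rRNA can lose order, carbon or not. I could have a 2 Å map and wrongly call ES7L naturally floppy.

I need about 12% sucrose during concentration and snap-freezing, then 1.2% with 200 nM subunits on the grid. Could I raise just one? It isn't known which stage matters, so that would be a gamble. Contrast doesn't worry me, since better than 2 Å remains possible.

My whole question concerns weak density, so I also need a control. I'll take half the pool through our old protocol, inspect duplicate grids for clumps, and compare maps from equal particle counts at about 6 Å. If ES7L strengthens with sucrose, that implicates preparation. If it doesn't, I still haven't proved motion. On Thursday I'll split the pool and make the 12% half my main sample.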